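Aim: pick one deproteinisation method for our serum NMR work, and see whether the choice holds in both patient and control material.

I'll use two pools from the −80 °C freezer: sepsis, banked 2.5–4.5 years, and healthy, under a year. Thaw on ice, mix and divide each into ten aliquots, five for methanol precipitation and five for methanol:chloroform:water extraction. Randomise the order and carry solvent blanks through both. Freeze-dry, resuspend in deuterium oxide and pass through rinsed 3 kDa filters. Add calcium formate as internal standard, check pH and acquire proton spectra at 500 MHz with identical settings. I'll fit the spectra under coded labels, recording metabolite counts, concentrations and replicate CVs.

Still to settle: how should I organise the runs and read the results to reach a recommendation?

The sepsis pool's longer storage may have altered some metabolites, but both methods receive the same material within each pool, so storage age won't bias that comparison. It would matter for attributing differences between pools to sepsis, which isn't the aim.

Balance methods and pools across preparation batches, and randomise acquisition order. Within each pool, exclude blank-derived peaks, then compare metabolite counts, concentrations and median CVs for shared metabolites. Five replicates give only rough CVs, so small differences count as ties.

Recommend the method that reproducibly quantifies more metabolites in both pools. If rankings reverse, take the one whose weaker performance is better. If they tie, choose the simpler methanol precipitation.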